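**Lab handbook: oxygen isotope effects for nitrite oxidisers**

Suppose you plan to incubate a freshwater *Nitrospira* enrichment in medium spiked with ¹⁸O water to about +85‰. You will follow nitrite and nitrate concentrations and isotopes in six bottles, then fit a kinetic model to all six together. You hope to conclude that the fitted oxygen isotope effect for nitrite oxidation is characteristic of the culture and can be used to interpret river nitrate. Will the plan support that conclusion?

It will not do so with only one water. A true isotope effect is independent of the label, but a fitted one may not be. In dense cultures of the anammox bacterium *Ca.* Scalindua, the fitted oxidation effect becomes roughly 8‰ more negative as water δ¹⁸O rises by about 120‰. For *Nitrospira*, this is a risk to check, even if exchange is slow.

1. **Prepare four waters in triplicate**, such as unlabelled, +26, +57 and +110‰. Six bottles of one water could agree closely and still share a bias.
2. **Split each biomass batch across all four.** Otherwise, batch differences could pass for an influence of the label.
3. **Fit each bottle separately, including nitrite–water oxygen exchange.** An immediate joint fit can conceal disagreement.
4. **Plot the estimates against water δ¹⁸O.** Include every oxygen effect, any fitted nitrogen effects and the nitrate term, E = ⅔ × oxidation effect + ⅓ × water-incorporation effect, which inherits any oxidation drift. The plots expose drift without correcting it.
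5. **Compare oxygen with nitrogen.** A trend in oxygen alone suggests a label-dependent error in either the model or the calibration. A trend in nitrogen too suggests run differences or parameter trade-offs, although a label-dependent error remains possible.
6. **If there is drift, refit with one biological exchange rate fixed for all waters.** Repeat with several rates plausible for your culture. This shows how much the answer depends on exchange, and does not measure the rate.
7. **Pool only precise estimates that agree across waters and do not simply repeat their priors.** Agreement between poorly constrained fits says little. Otherwise, report each water and carry the range as uncertainty.
8. **Test the river interpretation across that range.** If one value is required, start with the unlabelled-water estimate, without assuming it is unbiased. Claim the conclusions that hold at both ends.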